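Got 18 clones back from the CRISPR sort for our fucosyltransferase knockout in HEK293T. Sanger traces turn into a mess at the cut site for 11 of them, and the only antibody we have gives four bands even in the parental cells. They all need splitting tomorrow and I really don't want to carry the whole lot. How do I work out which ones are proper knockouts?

Run your existing traces through ICE or TIDE against a parental trace tonight. A mess starting at the cut usually means different indels on different alleles, so those 11 are good candidates. Check the seven clean traces too, as they could be wild type or homozygous edits. Skip the antibody.

- Keep clones with only frameshifts, no detectable wild type and a good fit (R² around 0.9 or better).
- Drop those with wild-type or in-frame alleles. HEK293T is roughly triploid, so two frameshifts may not cover every copy.
- Freeze anything ambiguous. More than three or four alleles suggests a mixed clone.

Tomorrow, carry the best four to six and save a pellet and a frozen backup of each.

Then confirm loss of function. If this is FUT8, stain with fluorescent LCA and run flow against parental cells. Knockouts should lose most of the signal, and two peaks suggest a mixture. Other fucosyltransferases need a product-specific stain, which only helps if the parental cells are positive.

Finally, sequence amplicons from your finalists, ideally with long reads over a few kilobases, since a large deletion can make a clone look homozygous. Keep two or three independent knockouts. If none qualifies, reclone a promising mixture or retarget a clone with one remaining allele.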